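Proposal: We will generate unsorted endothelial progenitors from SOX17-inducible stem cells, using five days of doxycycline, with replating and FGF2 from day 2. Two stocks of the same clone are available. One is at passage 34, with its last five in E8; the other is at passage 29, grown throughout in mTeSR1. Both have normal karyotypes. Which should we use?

Review: These stocks have been fed differently, and the effects of feeding can outlive a move into common conditions. Rat visceral fat, for instance, can fail to respond to angiotensin II in culture if its donor was fasted, probably through loss of a signalling protein.

Here the maintenance medium supplies that history. Choosing the younger stock would probably leave you with only 50–65% CD31+CD34+ cells.

Use the first. Several passages in albumin-free E8 can raise SOX17/FGF2 conversion to about 90%, though the cause is unknown and the evidence comes from one line. Keep it in E8 until day 0, and confirm the advantage by inducing both stocks together once, with same-day CD31/CD34 staining.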